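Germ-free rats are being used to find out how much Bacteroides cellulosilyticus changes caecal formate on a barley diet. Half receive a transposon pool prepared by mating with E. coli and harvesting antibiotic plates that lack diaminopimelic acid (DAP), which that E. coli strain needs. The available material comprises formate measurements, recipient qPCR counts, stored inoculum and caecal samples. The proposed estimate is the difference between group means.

Follow the cells from the plate. The harvest contains mutants plus any donor that survived DAP withdrawal, since the antibiotic usually spares it. Both enter a gut without competitors. The measured difference is therefore

Δ = R + D + I,

where R is the recipient's effect, D the donor's and I their interaction. Equating Δ with R requires evidence about the donor, which recipient qPCR cannot supply. No dependable typical value of D exists, so presence must be measured.

If a fraction f of the inoculum is culturable donor, aerobically plating N cells with DAP gives no colonies with probability exp(−fN). Setting this to 0.05 gives an upper limit of about 3/N. Parallel plates without DAP reveal escapees or other contaminants.

Because rarer cells could still multiply, also shotgun sequence caecal DNA with germ-free, blank and donor-spiked controls, confirming hits through donor markers and culture. Reads r scale with cell number times genome length g, so

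loadᵢ = T × (rᵢ/gᵢ) / Σ(r/g),

where T is total cells per gram by flow cytometry. If donor is present, isolating R requires new rats given a donor-free inoculum.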